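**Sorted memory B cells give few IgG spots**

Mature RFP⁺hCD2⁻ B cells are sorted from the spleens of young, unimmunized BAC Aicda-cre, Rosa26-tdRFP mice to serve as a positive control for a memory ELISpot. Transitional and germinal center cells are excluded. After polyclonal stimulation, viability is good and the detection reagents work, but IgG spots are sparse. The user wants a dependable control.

Developing B cells can activate Aicda-cre and remain labeled as mature naive cells. They pass your transitional exclusion and may fill most of each well. Not every laboratory sees this, so test your colony by dividing the RFP⁺ percentage in T2 cells by that in mature non-germinal-center cells. Provided labeling is steady and survival equal, a result near one implicates development. Sort again, additionally requiring IgM⁻IgD⁻ status, and confirm surface IgG on an aliquot. Combine spleens to make up the numbers. Losing unswitched memory is an acceptable price for this control.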